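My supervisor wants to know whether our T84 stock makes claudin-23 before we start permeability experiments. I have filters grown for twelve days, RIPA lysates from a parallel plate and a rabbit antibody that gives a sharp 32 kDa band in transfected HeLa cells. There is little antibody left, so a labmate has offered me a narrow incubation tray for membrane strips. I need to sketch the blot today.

I need to keep this membrane whole. Native claudin-23 in T84 can sit near 130 kDa, probably as an oligomer that resists SDS, so a strip level with the HeLa band could look falsely empty. I will image about 15 to 250 kDa and run two independent shRNA knockdowns next to a non-silencing control, all equally differentiated. Whichever band drops with both is my candidate, and junctional staining should drop with it. The 130 kDa figure is thinly documented, so I will let depletion settle the position for our stock.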